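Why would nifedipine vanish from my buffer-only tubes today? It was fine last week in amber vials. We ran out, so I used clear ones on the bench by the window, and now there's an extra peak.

It's almost certainly photodegradation. Nifedipine is very light sensitive, and in clear vials by a window a dilute solution can lose a substantial fraction within minutes. Your extra peak is probably the nitrosophenylpyridine product that forms in daylight.

Make fresh solutions from powder, and replace any stock or standards that sat out too. Clear vials are fine wrapped completely in foil. Work away from the window with the blinds down, under yellow light if you have it, and keep samples covered during incubation and in the autosampler, with its internal light off.

To confirm, split a fresh solution between two clear vials, wrap one, and leave both by the window for an hour. Only the exposed one should lose parent and gain the peak. On LC-MS, expect the protonated product at m/z 329, against 347 for nifedipine. If the wrapped sample has the peak too, inject a fresh dilution of your stock in solvent to see whether that has already degraded.

I'd repeat today's run, because exposure will have varied too much between tubes to correct for. That matters especially if you're measuring CYP3A4 activity, since light can also produce dehydronifedipine (m/z 345), the same product the enzyme makes.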